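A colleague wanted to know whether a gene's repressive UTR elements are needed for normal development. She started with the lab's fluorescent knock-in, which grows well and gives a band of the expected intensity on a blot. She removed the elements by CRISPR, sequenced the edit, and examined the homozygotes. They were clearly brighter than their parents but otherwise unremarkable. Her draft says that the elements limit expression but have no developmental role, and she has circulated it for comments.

The expression claim is supported, but the developmental claim needs another strain. Every mutant she scored makes a fusion protein, and neither healthy growth nor a normal band shows that it is fully active. A mildly weakened protein can accumulate severalfold without reaching the activity that disturbs development.

She should make the identical deletion in untagged animals by fresh injection, since crossing will not practically separate it from the neighboring tag. She should then grade defects in both mutants and both parents side by side. The tagged pair supplies the expression measurement, and the untagged pair decides the phenotype.

If RT-qPCR shows similar mRNA changes in both backgrounds but the untagged mutant is more affected, the tag is probably interfering. Measuring a direct target in the two parents would test that. If both mutants look normal, she should try other temperatures and remove a parallel repressor before calling the elements dispensable.

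How often tags hide phenotypes is unknown, so her conclusion may survive, but these data cannot establish it.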